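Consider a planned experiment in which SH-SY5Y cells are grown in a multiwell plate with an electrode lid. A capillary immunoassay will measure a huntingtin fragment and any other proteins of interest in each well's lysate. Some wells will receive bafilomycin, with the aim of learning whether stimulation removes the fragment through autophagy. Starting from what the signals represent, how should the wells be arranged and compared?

The natural first move is to show that bafilomycin raises LC3-II in unpulsed wells. But LC3-II reflects formation minus degradation, whatever instrument reads it. Blocking degradation produces a rise that depends on both autophagosome formation and the strength of the block, and stimulation could alter either. In bafilomycin-treated SH-SY5Y cells, it can lower LC3-II to near vehicle level. An unpulsed rise therefore cannot vouch for pulsed wells.

It follows that each condition needs its own difference:

Sham rise = LC3-II with drug and sham − LC3-II with vehicle and sham.

Stimulated rise = LC3-II with drug and pulses − LC3-II with vehicle and pulses.

Obtain all four values from identically handled, fragment-expressing cells, keeping the drug present and lysing as stimulation ends.

With no clear sham rise, repair the drug or assay. With a clearly smaller stimulated rise, the block is unverified and autophagy remains possible. When the rise is clear and at least as large with pulses, take continued fragment loss as evidence against autophagy.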